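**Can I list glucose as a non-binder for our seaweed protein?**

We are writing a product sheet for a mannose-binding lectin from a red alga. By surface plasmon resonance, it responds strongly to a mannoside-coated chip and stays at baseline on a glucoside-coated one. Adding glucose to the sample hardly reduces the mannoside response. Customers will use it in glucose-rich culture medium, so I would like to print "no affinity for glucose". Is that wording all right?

**Best answer**

Titrate the lectin with free glucose by isothermal titration calorimetry before printing that. Your chip holds glucose through its anomeric carbon, so it cannot enter a pocket that buries the anomeric hydroxyl. Your competition run watches only the mannoside's sites. A separate pocket for free glucose would escape both, even if it bound as tightly as the mannose sites do. Nobody knows how common such pockets are, so check yours.

1. Load about 50 µM lectin and make twenty 2 µL injections of 20–50 mM sugar in matched buffer. Run glucose, mannose and several possible control sugars.
2. Subtract sugar-into-buffer heats. Adjust concentrations to finish severalfold above the dissociation constant, Kd. Repeat flat runs at another temperature, since binding can give little heat.
3. If c = n[protein]/Kd is below about 1, the stoichiometry n is poorly determined. Fix it at several plausible values and check that Kd holds steady.
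4. Divide glucose's half-inhibitory concentration (IC50) by mannose's, and do likewise for Kd. Agreement within a few fold fits shared sites, while a far larger IC50 ratio suggests separate ones.
5. Follow up a mismatch with a structure of the complex, or repeat with saturating mannose in both cell and syringe. Independent binding should persist.
6. Calculate occupancy, [sugar]/(Kd + [sugar]), at the highest working concentration, for glucose and any control you recommend. In medium containing 25 mM glucose, even a Kd of 25 mM would leave the sites half full.

Meanwhile, you can print "Does not bind the immobilised glucoside tested. Glucose competes poorly with mannoside binding. Affinity for free glucose is undetermined." If customers need only know that glucose barely blocks mannoside recognition, your existing data suffice.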